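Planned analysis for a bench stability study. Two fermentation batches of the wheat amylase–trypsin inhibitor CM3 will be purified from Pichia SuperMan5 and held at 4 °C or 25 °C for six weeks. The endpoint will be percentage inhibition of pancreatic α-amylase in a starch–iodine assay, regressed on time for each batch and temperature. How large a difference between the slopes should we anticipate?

Test fresh CM3 beside a native wheat inhibitor preparation before starting the clock. As planned, expect readings near zero throughout and no meaningful difference between slopes. CM3 from SuperMan5 does not inhibit commercial α-amylase or trypsin, probably owing to misfolding. Flat lines would therefore say nothing about stability.

The preliminary run will consist of dilution series of both preparations, plus matched buffer and a mock purification. Dose-dependent inhibition by CM3, with negative controls inactive, will justify retaining amylase. Failure of both preparations will prompt a review of the assay, enzyme source and native material.

Inhibition by the native preparation alone will trigger circular dichroism in NaCl-free 10 mM sodium phosphate, at 190–260 nm with a 1 mm path. Little helix will send us back to protein production, whereas a helical spectrum will justify exploring another target. The α-glucosidase activity of CM3 from 293T cells cannot be assumed for yeast material.

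Storage will begin only after fresh protein gives a dose response and an intentionally damaged aliquot gives a weaker one.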